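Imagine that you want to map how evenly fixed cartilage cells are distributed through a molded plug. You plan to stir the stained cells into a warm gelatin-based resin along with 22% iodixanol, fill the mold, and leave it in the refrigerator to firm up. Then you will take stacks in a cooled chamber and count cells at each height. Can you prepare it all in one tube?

Some of you will hesitate, because you remember what iodixanol does to native collagen I. Give neutralized collagen a mere 3%, and after its half hour at 37°C you can still pour it. With that material you would make the gel first, try soaking the iodixanol in, and see that a spare held before risking your samples. If the iodixanol had to be there from the start, you could turn to covalent crosslinking.

But look at what goes into this mold, and where the mold goes. It's gelatin, and it goes in the refrigerator. Such resins set at 4°C with 22% iodixanol in them. A separate soak would cost you hours and buy you nothing.

So combine your ingredients while the resin is warm, pour, and chill until firm. Keep the plug cool under the microscope, and put the same concentration of iodixanol in any bath so that it doesn't leach away. Then count your cells layer by layer. Yes, go ahead and use one tube.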